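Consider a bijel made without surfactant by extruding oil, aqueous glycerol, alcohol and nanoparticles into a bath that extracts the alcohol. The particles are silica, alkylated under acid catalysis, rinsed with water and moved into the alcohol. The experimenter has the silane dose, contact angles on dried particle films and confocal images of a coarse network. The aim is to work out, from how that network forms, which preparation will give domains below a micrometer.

Blaming the coarse network on grafting alone would overlook a variable that can change domain size about tenfold.

Domains grow as the liquids separate and stop growing when particles jam at their interface. Those particles carry both alkyl chains and unreacted silanols. The silane dose controls the chains, while pH controls silanol ionization. Three rinses leave the dispersion near pH 3, and the last aqueous pH still affects charge in alcohol. Dried-film contact angles respond only slightly, so they conceal this history.

One might reason that weakly charged particles adsorb faster and therefore jam finer domains. In fact, the more ionized particles give the finer network. This link is empirical and its mechanism is unproven, but it means that pH must be set separately, before the particles leave water.

1. Calculate moles of silane as n = f × m × A × σ / N, using target fraction f, silica mass m, specific area A, silanol density σ and Avogadro's number N. For 13%, 140 m²/g and 4 × 10¹⁸ silanols/m², this gives 0.12 mmol/g.
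2. Graft 20–30 nm silica in ethanol, water and acetic acid at 70 °C, then wash it three times with water.
3. Add 0.1 M NaOH until the measured pH is 7–8. Avoid overshooting, since silica dissolves above pH 10.
4. Centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt%. Confirm near-primary particle size and more negative electrophoretic mobility.
5. Extrude a near-critical precursor with 16 wt% particles into toluene. Suitable proportions by volume are about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%).
6. Measure pores from center to edge by confocal microscopy.

Because the best pH and grafting depend on each other, cast a small grid around 13% dodecyl at pH 8 and 17% at pH 7. Repeat it whenever the liquids change.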